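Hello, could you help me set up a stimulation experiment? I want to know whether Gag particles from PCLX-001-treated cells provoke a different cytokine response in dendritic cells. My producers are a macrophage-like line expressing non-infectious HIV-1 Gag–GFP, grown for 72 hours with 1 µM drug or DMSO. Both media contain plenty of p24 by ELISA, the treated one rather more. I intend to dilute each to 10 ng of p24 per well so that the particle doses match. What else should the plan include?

Abundant p24 after this treatment can come from Gag that never assembled and apparently left the cells in soluble form. The ELISA adds that antigen to whatever is in particles, so the reading can roughly triple while particles drop below detection. Matching on it could mean comparing particles in one well with mostly free protein in another. Establish first whether you have treated particles to test.

1. Verify that 1 µM reduces clickable myristate analog incorporation without reducing producer viability. The margin may be only twofold, and dead cells release Gag.

2. Spin both media at 3,000 g for 10 minutes. Set aside samples and record their ELISA values as total supernatant p24.

3. Take equal volumes through 20% sucrose at around 120,000 g for one hour at 4°C, saving the upper layer. Blot equal shares of the pellets alongside producer lysates. This step decides whether your experiment is feasible.

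4. Express total, pelleted and cellular Gag as drug divided by DMSO. More total Gag, less in the pellet and unchanged cellular Gag point to an assembly block with soluble release.

5. If the treated pellet is empty, mix DMSO medium into treated medium and repeat the spin, which should bring back the band. Pretreat another sample with 1% NP-40 to test membrane dependence. To explore the loss, use proteasome inhibition to test for degradation and look for the disappearance of Gag clusters overlapping CD81.

6. Assay the saved upper layer. Soluble release is so far inferred, and the size of the increase is known from only one engineered line, so check yours directly.

7. If treated particles are measurable, match doses on Gag in washed, resuspended pellets. Include pellets from drug-treated cells lacking Gag, since the inhibitor also affects host proteins.

If none are measurable, a particle-matched comparison is not possible at this dose. Try a lower concentration that leaves some pelletable Gag.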